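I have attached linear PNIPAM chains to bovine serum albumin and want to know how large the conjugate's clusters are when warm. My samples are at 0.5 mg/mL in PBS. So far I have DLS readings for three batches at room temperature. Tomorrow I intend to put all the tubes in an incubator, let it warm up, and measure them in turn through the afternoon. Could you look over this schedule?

Heat each sample individually and read it promptly. In PBS, hot PNIPAM can keep aggregating for hours, so your last tube could look largest simply because it waited longest. The incubator's gradual warm-up also matters, because slower passage through the transition gives larger clusters.

Take five readings at 25 °C, then heat straight to your target at 10 °C/min or faster, logging the rate the liquid achieves. The usual target is 60 °C, but albumin can unfold there, so choose a lower one that clears the transition. After about 30 seconds, take five readings roughly 10 seconds apart. Do not wait for a rising size to level off.

Keep concentration and timing identical across batches, and include a water control to help identify salt-driven growth. Cool to 25 °C and check recovery before repeating, since precipitates may need prolonged refrigeration to dissolve.

Find the transition on separate aliquots using 1 °C steps. Give every warm diameter with its temperature, heating rate, distribution weighting, medium and time since heating.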